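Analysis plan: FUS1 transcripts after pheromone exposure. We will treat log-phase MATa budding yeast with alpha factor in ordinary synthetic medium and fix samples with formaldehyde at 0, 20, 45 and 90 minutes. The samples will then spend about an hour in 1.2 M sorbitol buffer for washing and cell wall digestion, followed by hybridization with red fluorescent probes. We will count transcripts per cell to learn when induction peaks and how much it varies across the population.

Sorbitol and alpha factor are a concern when living yeast receive them together. With 1 M sorbitol and 10 µM pheromone, about a third of cells die within two hours, and the loss can pass for altered signaling. Such experiments call for 0.75 M KCl instead, viability counts under the combined treatment, and a check on any red fluorescent protein signal.

Our cells will be fixed before they meet sorbitol. Their transcript numbers are set by then, and no response to the buffer is possible, whatever the reason for that death in live cultures. The sorbitol only supports the cells while their walls are digested. A viability stain at that stage would tell us nothing.

We will therefore keep the standard buffer. We will segment intact cells, set the spot threshold against a no-probe sample, and apply that threshold to every time point. For each independent culture we will report the distribution of transcripts per cell, and we will take the sampled time with the highest mean as the peak.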